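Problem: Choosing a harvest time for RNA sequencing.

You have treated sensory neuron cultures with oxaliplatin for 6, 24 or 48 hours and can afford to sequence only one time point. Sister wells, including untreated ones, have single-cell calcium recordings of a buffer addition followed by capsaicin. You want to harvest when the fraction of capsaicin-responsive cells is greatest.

Sensitized neurons may respond to buffer itself, inflating control-based cutoffs so that the best time point looks weakest. First fix a ceiling, C, above pooled untreated buffer noise and below clear responses, using baseline-subtracted peaks. Set each well's cutoff to its buffer mean + 3 SD, but never higher than C. Count capsaicin responses above that cutoff, and separately count buffer responses above C, since mechanical sensitivity can contribute to the apparent peak. Validation is limited, so confirm that the same time point wins when you vary C.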